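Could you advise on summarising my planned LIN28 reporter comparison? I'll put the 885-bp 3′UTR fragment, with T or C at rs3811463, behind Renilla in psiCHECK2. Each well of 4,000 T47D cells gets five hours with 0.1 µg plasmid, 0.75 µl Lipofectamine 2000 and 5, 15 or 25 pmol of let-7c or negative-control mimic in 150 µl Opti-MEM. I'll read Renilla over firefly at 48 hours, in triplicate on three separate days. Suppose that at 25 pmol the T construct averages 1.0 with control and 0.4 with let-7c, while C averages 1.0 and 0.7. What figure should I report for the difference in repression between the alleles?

Your ratio responds to anything that changes Renilla output relative to firefly, so it is worth asking what else could lower it. The top dose is about 167 nM mimic, enough to compete for lipid, load the silencing machinery or stress the cells. However, both luciferases come from one plasmid, which largely cancels delivery differences, and the dose-matched control mimic accounts for general RNA effects.

Let-7c could also have a sequence-specific effect on the vector, on cell physiology or on another site in the fragment. That might contribute to both decreases, and even look dose dependent. But the constructs differ by only one base, so if that base did nothing, both would fall to the same value. To create 0.4 versus 0.7, the artefact would have to favour one construct by 75%, which is unlikely with comparable, sequence-verified plasmid preparations. A shared proportional effect cancels when you divide one result by the other. Empty psiCHECK2 would tell you how much of the total repression requires the insert, but the allele comparison doesn't depend on it.

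I'd report that, at 25 pmol, let-7c repressed T by 60% and C by 30%, a difference of 30 percentage points. For a single comparative figure, use the ratio of control-normalised activities: 0.7/0.4 = 1.75, meaning that C retains 1.75 times as much activity as T. This is equivalent to 2.5-fold versus 1.43-fold repression. I'd avoid saying that T is repressed twice as much, since that depends on the scale and on any shared background repression. Calculate the log ratio for each day, derive the confidence interval from those three values, and show the 5 and 15 pmol results alongside it. The supported conclusion is that C weakens let-7c repression in this reporter.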